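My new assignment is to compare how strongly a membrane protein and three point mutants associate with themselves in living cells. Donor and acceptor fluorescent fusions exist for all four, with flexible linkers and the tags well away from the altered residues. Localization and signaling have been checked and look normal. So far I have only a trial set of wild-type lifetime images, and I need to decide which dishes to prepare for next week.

Five dishes is the tempting answer: four pairs and a wild-type donor. But that assumes the mutations leave the donor's own lifetime alone. Distance from the tag doesn't guarantee that, and neither does normal function. The baseline can move by a few tenths of a nanosecond, which could be my entire signal. If it moves up, I'd underestimate FRET, and if it moves down, I'd overestimate it. Nobody knows how common this is, so I have to look.

That makes eight dishes each session, with every version as donor alone and as donor plus its acceptor. I'll add a non-interacting membrane control for crowding.

I'll read the donor-only dishes first, keeping compartment and settings fixed. If one stands outside the replicate scatter, I'll verify the plasmid and take an emission spectrum. Each version then gets E = 1 − τDA/τD from its own two amplitude-weighted lifetimes, with comparisons made at similar measured expression. I can consider sharing a reference only after the baselines prove to agree far more closely than the difference I'm after.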